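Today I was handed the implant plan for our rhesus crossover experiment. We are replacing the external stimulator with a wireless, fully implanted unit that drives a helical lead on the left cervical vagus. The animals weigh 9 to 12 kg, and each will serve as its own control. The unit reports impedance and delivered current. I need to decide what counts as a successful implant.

A response to a rhesus vagal cuff can come from two nerves, because the sympathetic trunk usually travels beside the vagus and is sometimes fused with it. Including it may turn slight cardiac slowing into acceleration. Neither telemetry nor a crossover corrects that, so my priority is the dissection.

I will open the sheath and bluntly mobilize about 3 cm of vagus with vessel loops. Under magnification I will follow the trunk from end to end, since it can join partway. A missing trunk means I should suspect fusion. If it is distinct, I will dissect it aside. Otherwise I must break my habit of preserving the epineurium, open the shared covering and ease the nerves apart, sparing their fascicles. I will then seat both contacts and finally the anchor, using 2 mm inner diameter helices and checking that each excludes the trunk.

Impedance should be around 2.4 ± 1 kΩ at 1 kHz, but that only checks the circuit. Before closing, I need propofol, spontaneous breathing and biphasic pulses at 30 Hz and 100 µs per phase. Slowing starts after roughly 15 seconds, so trains must last 30 seconds, with at least 30 seconds of rest on either side.

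Stepping up from 0.2 mA, I will repeat trains and calculate 100 × (rate − baseline) / baseline. I want breathing reproducibly reduced by over 20%, and expect it to roughly halve near 1 mA. Heart rate should barely dip, so I will not add current for bradycardia. A rise sends me back to inspect, reseat and retest.

From about two weeks, I will use 10-second trains and nasal capnography in the awake animal, stopping at any discomfort. Reduced expired carbon dioxide, around 0.5–1 mA, is more dependable then than rate.

The evidence is slim, especially for cardiac reversal, so I will verify each animal and assume nothing about the right side, other anesthetics or other species. Even a clean result cannot exclude sympathetic fibers inside the vagus itself.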